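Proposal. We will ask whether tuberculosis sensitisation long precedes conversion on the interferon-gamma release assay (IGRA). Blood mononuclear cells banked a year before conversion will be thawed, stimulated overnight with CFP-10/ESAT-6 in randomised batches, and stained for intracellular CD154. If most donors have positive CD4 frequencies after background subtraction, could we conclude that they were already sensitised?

Review. This design dates an event by a signal that hasn't been shown to be absent beforehand. Noise and non-specific activation persist through blank correction, so an indiscriminate marker will always seem to give early warning. CD154 could therefore lead you to date sensitisation a year too soon.

You could not draw that conclusion. On its own, overnight CD154 can greatly overcount sensitised people, with no clear increase at conversion. Why remains unsettled, and laboratories' results are inconsistent, so check by adding post-conversion samples and persistently IGRA-negative donors. A specific readout should distinguish those two sets.

Stain IFN-γ, TNF and IL-2 too, and count CD4 cells expressing any of them. Score a visit as positive only if it reaches three times its background and passes the mixture model MIMOSA at a false discovery rate of at most 0.01.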